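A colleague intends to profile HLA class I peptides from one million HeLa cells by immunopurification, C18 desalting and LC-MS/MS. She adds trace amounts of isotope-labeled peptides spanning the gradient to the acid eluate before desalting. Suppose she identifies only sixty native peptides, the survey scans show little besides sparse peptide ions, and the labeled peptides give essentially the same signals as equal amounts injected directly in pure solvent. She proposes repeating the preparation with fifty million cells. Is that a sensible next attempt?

Yes, her proposal is sound. A low count misleads when detergents or polymers pass through C18 with the peptides. Those contaminants suppress ionization and take up fragmentation time, so a well-stocked sample looks nearly empty. Such samples need hydrophilic interaction cleanup on polyhydroxyethyl aspartamide before anyone blames the cell number. Part of that cleanup's advantage may also come from avoiding peptide loss on C18 loaded without trifluoroacetic acid.

The deciding fact here is the full signal from her labeled peptides. They enter before desalting, cross the same tip and ionize alongside the native peptides throughout the gradient. Loss on the tip would lower their signals, and so would suppression in the source, yet they match the direct injection. The sparse survey scans agree, since they contain no crowd of contaminant ions competing for selection.

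Her cleanup is therefore delivering what it receives, and the short list reflects how little peptide comes from so small a preparation. She should grow the fifty million cells and repeat the experiment with the same C18 desalting.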